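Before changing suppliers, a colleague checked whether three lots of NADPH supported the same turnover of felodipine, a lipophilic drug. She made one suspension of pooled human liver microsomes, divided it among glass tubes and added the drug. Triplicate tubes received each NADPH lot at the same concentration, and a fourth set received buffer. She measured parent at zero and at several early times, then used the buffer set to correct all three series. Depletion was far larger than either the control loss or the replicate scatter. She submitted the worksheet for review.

Subtracting one no-NADPH control from every series is the customary calculation, and its weakness is the assumption that all the tubes have the same background loss. With a hydrophobic drug and different microsome preparations, that assumption can fail by tens of percentage points, even with glassware and protein matched. A control taken from another preparation may then generate the entire apparent metabolism.

Here, however, every tube was filled from one suspension. The buffer set is that preparation's own control, and it serves all three NADPH lots equally well. Felodipine's lipophilicity is no reason to reject the design.

Her calculation should stand. For each lot, percent NADPH-dependent depletion is 100 × (parent in the buffer set − parent with that lot) / starting parent, using matching sampling times. Because the signal clearly exceeds both background and scatter, parent measurements are an adequate readout, and a metabolite assay is unnecessary. She can compare the lots over the early time points, report the means with their variation, and apply the laboratory's usual acceptance limits. The worksheet is approved.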